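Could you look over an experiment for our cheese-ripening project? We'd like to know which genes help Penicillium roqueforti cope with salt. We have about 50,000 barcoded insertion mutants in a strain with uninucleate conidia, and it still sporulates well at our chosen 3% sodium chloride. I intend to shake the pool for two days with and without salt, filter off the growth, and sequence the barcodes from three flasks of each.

Replace the flasks with plates and harvest newly formed conidia. Liquid mycelium can give replicate correlations near 0.1, perhaps because hyphae never remix, while plate-grown spores can reach about 0.6.

Split fresh conidia into a starting reference and inocula for salted and matching unsalted agar. Let new spores mature, mix each replicate's crop, and sequence. Average log2(final/reference barcode frequency) by gene. Keep genes depleted against both the start and the unsalted plates, which screens out general sporulation defects.

Evidence is limited to another mould, so confirm replicate agreement in a small run first.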